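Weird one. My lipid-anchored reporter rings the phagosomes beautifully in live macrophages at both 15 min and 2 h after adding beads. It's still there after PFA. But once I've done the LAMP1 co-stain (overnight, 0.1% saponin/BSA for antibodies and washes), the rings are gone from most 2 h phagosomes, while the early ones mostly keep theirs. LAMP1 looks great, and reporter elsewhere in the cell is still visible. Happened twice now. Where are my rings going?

They're most likely being extracted by the saponin. PFA fixes lipid-anchored proteins poorly, and phagosome membranes change composition as they mature, so an overnight soak could strip the reporter from late ones while sparing other membranes. Since the rings survive PFA, I'd trust your live result.

To check, image fixed 2 h samples, then leave one overnight in saponin/BSA and another in BSA alone, both without antibodies, and reimage with identical settings. Loss only with saponin confirms extraction. If both fade, suspect weak fixation or storage, and if neither does, look at the antibody steps.

Next time, fix in 4% PFA for 20 minutes at room temperature, permeabilise with 0.02 to 0.05% saponin for 5 minutes, and do a one-hour primary and 30 to 45 minute secondary without detergent. If LAMP1 gets patchy, put 0.01% saponin back in the antibody mixes, but recheck the 2 h rings, since even that little might extract the reporter when left in. Avoid Triton and methanol, which will probably extract more. If the rings still go, add 0.05 to 0.1% glutaraldehyde to the fix and quench with fresh 1 mg/mL sodium borohydride, checking that LAMP1 still stains.

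The safest fallback is to image the reporter after PFA on a gridded dish, then stain and return to the same phagosomes. Fluorescently tagged LAMP1 in live cells also avoids detergent entirely. Don't score the existing stains, as they'd falsely suggest that the reporter leaves during maturation.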